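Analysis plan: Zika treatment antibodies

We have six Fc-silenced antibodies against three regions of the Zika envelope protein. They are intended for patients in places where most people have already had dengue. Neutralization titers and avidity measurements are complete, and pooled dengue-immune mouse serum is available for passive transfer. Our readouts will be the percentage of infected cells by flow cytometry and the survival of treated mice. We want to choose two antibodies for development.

Decisions to drop an antibody will rest on tests with human dengue-immune serum. Treatment seems to work partly by outcompeting the antibodies that enhance infection. Because mice and people make different repertoires, the mouse pool could make a useful candidate look ineffective.

**Sera.** We will obtain convalescent sera from several Zika-naive donors who have had one dengue infection, and keep them separate.

**Cell assay.** Each serum will be titrated on FcγRIIA-bearing K562 cells to locate its peak enhancing dilution. Virus will be incubated with that dilution for 30–45 minutes, then for a similar time with candidate, diluted twofold from 2,000 ng/mL. Cells will be added and read at 48 hours.

**Predictor.** Relative infection is the percentage infected with serum plus candidate divided by the percentage infected with serum alone. Values below about 0.5 at 1,000 ng/mL will provisionally predict protection against that serum. Neutralization and avidity will be compared only within an epitope class, since they are poor guides across classes.

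**Animals.** After a dose pilot for each donor, mice will receive serum on day −1, sublethal challenge on day 0, and treatment on day 1. Every serum will be tested with all six candidates, a nonbinding Fc-silenced antibody, and a known protective antibody. Another group will receive nonimmune human serum. A run is valid if the nonimmune and protective controls survive while enhanced, nonbinding controls reach humane endpoints.

**Decision.** Elimination requires failure in mice against at least two donors' sera. The mouse pool may help rank the remainder, and any virus-only arm will merely confirm activity.

**Limits.** The supporting evidence is thin and comes from dengue, so we will compare relative infection with survival for each donor and reset the cutoff if needed. Human serum may simply be easier to overcome, and neither model has been validated against patient outcomes.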